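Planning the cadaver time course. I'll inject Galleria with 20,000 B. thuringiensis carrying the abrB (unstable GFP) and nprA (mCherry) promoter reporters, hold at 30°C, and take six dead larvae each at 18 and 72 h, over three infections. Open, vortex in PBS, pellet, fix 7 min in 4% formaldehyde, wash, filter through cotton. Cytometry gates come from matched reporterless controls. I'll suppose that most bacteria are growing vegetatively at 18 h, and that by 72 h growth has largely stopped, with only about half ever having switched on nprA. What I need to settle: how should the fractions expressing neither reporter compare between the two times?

Your comparison depends mostly on reporter lifetimes. Unstable GFP decays over roughly an hour to a few hours, against 54 h between samples, so cells that stop expressing abrB have ample time to go dark. Stable mCherry is barely diluted once growth stops, so cells that activated nprA should mostly stay red.

Handling could cost you some GFP at 18 h, but roughly 10–20 min before fixation is unlikely to push most bright cells below the gate. Keep that interval short and consistent.

Fixed samples also include bacteria that were already dead. To erase the difference, though, corpses would need to make up something approaching half of the 18 h events, which is implausible in a mostly growing population. At 72 h they could be a real share of the dark cells, and leakage of mCherry would only enlarge that fraction. This affects what you call those cells, without changing the direction.

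You should see a clearly larger double-negative fraction at 72 h, rising from a small minority at 18 h to roughly half. If you want to describe those cells as a living subpopulation, add a viability stain on an unfixed aliquot.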